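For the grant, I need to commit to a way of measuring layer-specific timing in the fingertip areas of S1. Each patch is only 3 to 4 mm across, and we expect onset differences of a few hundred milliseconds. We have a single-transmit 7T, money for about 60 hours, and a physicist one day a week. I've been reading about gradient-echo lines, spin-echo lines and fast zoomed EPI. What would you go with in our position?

I'd commit to fast zoomed gradient-echo EPI. Standard saturation bands have soft edges, so lines are realistically 6 to 9 mm wide, and approaching your patch size without heavy signal loss takes custom pulses. Spin-echo lines have little sensitivity, and either kind of line could consume your 60 hours in development.

Start around 0.8 mm, TE 25 ms and TR 0.5 s, with a few slices perpendicular to the cortex. Brief, jittered stimuli and a few hundred trials per finger should make your onset differences measurable. Budget 12 hours for piloting and 48 for eight people scanned three times, including fingertip mapping.

S1 is only about 2 mm thick, so promise deep versus superficial timing. Mask large veins and compare fingers within each depth, since vascular delays can match your effect.

Keep gradient-echo lines as an optional extension for finer depth sampling where someone has a suitably flat patch, and measure the line's real width first.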